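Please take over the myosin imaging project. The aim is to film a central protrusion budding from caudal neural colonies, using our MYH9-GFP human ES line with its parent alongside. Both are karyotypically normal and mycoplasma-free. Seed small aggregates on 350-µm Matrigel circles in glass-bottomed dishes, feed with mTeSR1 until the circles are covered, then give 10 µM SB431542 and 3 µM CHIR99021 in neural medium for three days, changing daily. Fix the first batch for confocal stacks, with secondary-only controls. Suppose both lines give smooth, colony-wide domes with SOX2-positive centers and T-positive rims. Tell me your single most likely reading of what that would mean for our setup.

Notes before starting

I need a local bud to film, and a dome spanning the whole circle would not give me one. Still, SOX2 inside and T outside is the arrangement I would expect from caudal induction, so inactive CHIR or a general failure to differentiate seems unlikely. I have to explain plausible fates in the wrong shape.

Could the tag be responsible? GFP on myosin IIA might disturb filament assembly and weaken the contraction that shapes a bud. But the parent makes the same domes, so I can set that aside. Could processing mislead me? Fixation shrinks tissue, and poor antibody penetration can create bright rims, which secondary-only controls would not expose. Central SOX2 staining argues against inaccessible interiors, though, and shrinkage should hardly turn every distinct bud into a smooth mound.

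Timing is harder to dismiss, because three days might precede budding. However, I would expect an emerging protrusion to show some central thickening above a flatter border. Elevation right out to the edge suggests that the entire colony is crowded.

That brings me to the wait for coverage. While mTeSR1 maintains pluripotency, it also drives rapid proliferation. Aggregates start several cells thick and keep dividing while they spread, so a circle only 350 µm across could be heavily populated before its last gap closes. The Matrigel boundary then prevents further spreading through three more days of growth. Edge cells could still sense their position and express T, while the tissue as a whole thickens upward, leaving no thin surrounding sheet from which a center could bud. Both lines would share this history.

My single reading is that induction works, but our colonies are too thick and crowded when it begins. I hold that as somewhat more likely than not, since endpoint stacks cannot show the starting state. Before booking long movies, I will induce one set earlier, while still flat, beside the current schedule, recording starting heights from the GFP signal.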